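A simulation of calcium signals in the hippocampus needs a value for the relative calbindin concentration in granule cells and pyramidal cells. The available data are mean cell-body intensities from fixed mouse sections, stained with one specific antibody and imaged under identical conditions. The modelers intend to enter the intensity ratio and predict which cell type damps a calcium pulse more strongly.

First co-stain with an independent antibody, preferably against another epitope. To see why, suppose background-subtracted intensity equals concentration c times detection efficiency e. The ratio between cell types is then R = (c1/c2) × (e1/e2). Specificity does not make the efficiencies equal, and adding mice preserves their bias. Dividing the ratios from antibodies A and B cancels concentration, so log2(RA/RB) isolates their disagreement, with one unit meaning twofold. Run the simulation with each ratio. Agreement supports the prediction without proving linearity. Conflicting predictions call for independent measurement, such as mass spectrometry of sorted cells.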